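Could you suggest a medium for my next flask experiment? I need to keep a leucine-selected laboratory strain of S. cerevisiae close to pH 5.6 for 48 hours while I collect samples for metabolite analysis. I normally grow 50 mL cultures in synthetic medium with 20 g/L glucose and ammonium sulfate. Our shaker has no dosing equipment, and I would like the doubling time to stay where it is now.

Start by changing the nitrogen to 2.5 g/L ammonium sulfate and 2.5 g/L urea. Your present medium turns strongly acidic as ammonium is consumed, and urea counters that. Keep both, because a complete replacement sends pH upward and can cost you considerable growth speed.

Retain your glucose and leucine drop-out mix, and make sure your 1.7 g/L yeast nitrogen base contains neither amino acids nor ammonium sulfate. Add disodium phosphate to 11.6 mM and citric acid to 4.2 mM. Fine-tune to 5.6 with either component, then use a sterile filter to spare the urea from heat.

You should see normal growth and a dip of a few tenths at most. Strain coverage is thin, so first grow a flask alongside unbuffered medium, compare the full growth curves, and test the supernatant initially, after a day and at harvest.

For tighter control at your acidic target, you can raise the buffer fivefold, to 58 and 21 mM. Don't carry that over to neutral cultures, where even about 35 mM in total produces a long lag.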